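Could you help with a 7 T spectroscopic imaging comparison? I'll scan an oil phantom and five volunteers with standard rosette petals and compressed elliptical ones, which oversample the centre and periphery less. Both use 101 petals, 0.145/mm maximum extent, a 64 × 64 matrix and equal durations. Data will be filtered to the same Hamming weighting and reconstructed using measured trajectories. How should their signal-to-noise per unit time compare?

Let's sketch sampling density against k-space radius. A standard rosette piles up samples at the centre, where petals cross, and at the edge, where they turn. Our Hamming target tapers towards that edge, so we spend time collecting data that we then weight down heavily. At fixed duration, noise is lowest when the acquired density matches the target, and the compressed petals move us closer.

Could we just be buying signal with bigger voxels? Both trajectories reach 0.145/mm and are reweighted to the same Hamming function, so their point spread functions should match, provided peripheral gaps remain acceptable. We are trimming oversampling, and the outermost samples carry little weight anyway. Faking a 10% gain would take about 5% broadening in each in-plane direction, which is unlikely with matched weighting and easy to check from the point spread functions.

The new petals also drive the gradients differently, changing delays and eddy currents, but our measured trajectories account for most of that.

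So we should expect the compressed petals to give modestly higher signal-to-noise per unit time, roughly 5–15% depending on compression, at essentially the same resolution. The oil phantom should show it most cleanly, with more scatter in volunteers from motion and shimming.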